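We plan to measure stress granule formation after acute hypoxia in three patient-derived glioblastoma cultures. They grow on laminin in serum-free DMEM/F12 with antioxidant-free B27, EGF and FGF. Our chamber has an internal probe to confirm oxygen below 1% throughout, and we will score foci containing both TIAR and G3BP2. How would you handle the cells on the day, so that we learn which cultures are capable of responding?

Most people would worry first about a leaking chamber, but your probe covers that.

I would look at what accompanies the cells into it. A maintenance medium contains many things chosen to help cells thrive, and any that buffer the insult or interfere with the reaction become an unplanned treatment. Since every well gets them, comparing stressed and unstressed wells won't expose the problem.

Your B27 lacks antioxidants, but the DMEM/F12 underneath still supplies about 0.5 mM sodium pyruvate. Pyruvate can prevent glioblastoma cells from making granules in hypoxia. Its antioxidant activity may be the reason, though that is unproven. Left in their usual medium, all three cultures might be written off as nonresponders, when without pyruvate an hour can be enough for most cells.

About an hour before exposure, rinse and change to serum-free, high-glucose DMEM with glutamine and no pyruvate, doing the same for the normoxic controls. Just before gassing, take off half the medium. Flush for ten minutes, preferably with 5% CO2 in nitrogen, and allow one hour in total. Fix at once, because granules dissolve within 15–30 minutes in air.

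The evidence covers few lines, so include growth medium in each culture's first run, along with the new medium supplemented with 1 mM pyruvate. That last condition will distinguish the loss of pyruvate from the loss of B27 and growth factors.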